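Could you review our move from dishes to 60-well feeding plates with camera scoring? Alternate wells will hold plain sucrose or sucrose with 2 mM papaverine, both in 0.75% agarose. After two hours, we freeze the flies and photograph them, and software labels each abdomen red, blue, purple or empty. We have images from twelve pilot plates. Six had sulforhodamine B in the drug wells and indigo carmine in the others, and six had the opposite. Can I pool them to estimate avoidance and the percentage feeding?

Pooling would probably exaggerate avoidance and understate feeding. Indigo carmine loses visibility over time in food containing papaverine, and a camera depends on that color just as your eye does. Where the drug was blue, flies that ate only from drug wells may be labeled empty, and mixed feeders may be labeled red. Adding the other six plates only halves that bias.

Here is how I would proceed.

1. Base the pilot estimates on the six plates with red drug wells. On the others, regard avoidance as a likely overestimate and feeding as a minimum. Relabeling empty flies will not rescue them, because mixed feeders may also be hidden in the red class.
2. Load all future test plates with 0.5 mg/mL sulforhodamine B in the papaverine wells and 0.25 mg/mL indigo carmine in the plain wells. Alternate which wells receive each food, but never exchange the dyes.
3. Run separate plates of red sucrose against blue sucrose. These measure dye preference, which your layout will no longer cancel.
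4. Photograph fly-free wells of each dye, with and without 2 mM papaverine, when fresh and after your full storage time plus two hours. Keep the lighting and exposure constant.
5. Feed each dyed food alone, then dissect the guts and compare them with the software's labels. Read these results beside the fly-free images, since a pale gut can also mean a small meal.
6. For each plate, divide colored flies by total flies to get participation, and require at least 50%. Report it alongside the preference index, (red − blue)/(red + blue + purple), which is negative when flies avoid the drug.

Do not build a fading correction into the software. The evidence is qualitative, and the size, speed and dose dependence of the effect are not established. Steps 4 and 5 will show you how the colors behave in your own system.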